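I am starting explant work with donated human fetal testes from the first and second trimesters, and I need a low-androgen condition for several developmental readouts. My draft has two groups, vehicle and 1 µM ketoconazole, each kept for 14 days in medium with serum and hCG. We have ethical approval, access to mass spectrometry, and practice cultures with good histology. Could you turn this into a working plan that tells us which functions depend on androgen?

The most useful change is to give hCG its own group and remove it from the other two. Although it drives fetal Leydig cells in the body, in culture that drive may overcome partial inhibition by ketoconazole and erase your low-androgen condition. Basal secretion, accumulated over 14 days, is generally sufficient to reveal inhibition in either trimester.

Begin with MEMα plus 10% fetal bovine serum, 2 mM pyruvate and 2 mM glutamine. Add non-essential amino acids, penicillin/streptomycin and insulin-transferrin-selenium, each to 1×, but no gonadotropin.

When a specimen arrives, distribute 1 mm³ fragments across four conditions, all with 0.1% DMSO. These are vehicle, 1 µM ketoconazole, 1 IU/mL hCG to show that the tissue responds, and 1 µM flutamide to block the androgen receptor. Place each fragment in a 40 µL hanging drop. Renew the entire drop every 48 hours and build one pool per fragment, accepting that short-lived changes will be hidden.

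After day 14, quantify testosterone and androstenedione by LC-MS/MS. Percentage suppression equals 100 × (1 − T/V), where T is the treated value and V is the mean vehicle value for that fetus. Apply paired tests within age bands. Wherever suppression is poor, titrate the drug and examine cord structure, cleaved PARP and BrdU before proceeding.

Then measure INSL3, AMH and inhibin B in the medium, since staining alone can miss functional changes. Effects shared with flutamide support a role for androgen. Be cautious about negative findings in older tissue, which tends to be only about half as strongly suppressed.

This approach has not behaved uniformly across laboratories, so verify it on your first specimens. It may also be unsuitable for longer or serum-free cultures. Should you need hCG for those, cross its presence and absence with drug and vehicle, and adopt it only if inhibition remains.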